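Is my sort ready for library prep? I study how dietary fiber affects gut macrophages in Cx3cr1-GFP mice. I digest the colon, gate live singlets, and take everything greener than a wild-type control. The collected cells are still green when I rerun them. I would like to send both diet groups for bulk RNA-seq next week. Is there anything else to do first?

Establish what those cells are by something other than GFP. Monocytes and some dendritic cells and lymphocytes also express *Cx3cr1*, so rerunning them only confirms fluorescence. Zebrafish researchers face the same problem: mpeg1.1:GFP sorts from whole larvae, even at 5 dpf, include metaphocytes, dendritic-like cells, NK-like cells and neutrophils. All transcribe *mpeg1.1*, so no autofluorescence gate removes them.

A little mixing matters. If other cells supply a tenth of your RNA and express a gene fifty times as strongly, you measure 0.9 + 5, or about six times the macrophage level. A diet that changes their abundance will appear to regulate that gene.

Add an independent marker such as CD64, exclude unwanted lineages, and set gates with single-color and fluorescence-minus-one controls. The panel needs validating in your tissue. Compare retained, rejected and total GFP-positive cells by qPCR for each unwanted lineage, count residual contaminants by single-cell sequencing, and check for discarded macrophage subsets. Then keep the gates constant. Without that evidence, call your samples Cx3cr1-GFP-positive cells.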